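When you compare a vaccine antigen variant with wild type in an adenoviral vector in mice, a tie is unsafe grounds for dropping the variant, even across several doses. A variant that shows no clear advantage as adenovirus can induce stronger T cell and antibody responses as mRNA, and stronger antibody responses as adjuvanted protein. Vectors that tie in mice can also differ in surface antigen and gene expression in human dendritic cells.

Retest a tied variant alongside wild type in a second format, starting with about ten mice per construct. For mRNA, prime and boost intramuscularly with 1.5 µg in lipid nanoparticles, splitting 100 µL between the hind legs. Measure IFN-γ/TNF-α double-positive splenic T cells after 5 hours with peptide, and antibodies by ELISA. Expect lower overall responses than with adenovirus, and compare within each format. Alternatively, give 5 µg of protein subcutaneously in 100 µL of 1:1 AddaVax:PBS, and test serum at 1:50 on cells expressing wild-type antigen.

For a vaccine intended for people, also compare the existing vectors in donor-matched human monocyte-derived dendritic cells. Start at a multiplicity of infection of 50, include empty vector, and measure surface antigen and viability at 48 hours. This tests whether the constructs behave differently in human cells, but does not measure an immune response.

One possible explanation for the tie is that each transduced mouse cell makes so much antigen that the mutation stops mattering. At low multiplicity, diluting a non-replicating vector mainly reduces the number of transduced cells rather than the output of each. Alternatively, adenovirus's own innate stimulation may make the variant's contribution redundant, or the tie may reflect an ordinary dose ceiling or the lack of a boost. Switching format is useful under all these explanations, though under the last two, changing the adenoviral regimen might suffice.

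To check for a dose ceiling in your system, dilute the vectors until wild-type responses clearly fall. Rank the constructs at that dose if they separate, and otherwise use the mRNA prime and boost.

This pattern is established for one point mutant of the HERV-K envelope (its transmembrane ectodomain when given as protein), using a single Ad19a immunisation in female BALB/c mice, where the antigen is foreign. For other antigens and vectors, treat a tie as unresolved. An advantage as mRNA or protein does not establish that the variant improves the adenoviral vaccine or protects better against tumours.

By default, keep a variant that ties in adenovirus until you have compared it with wild type as mRNA or adjuvanted protein.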